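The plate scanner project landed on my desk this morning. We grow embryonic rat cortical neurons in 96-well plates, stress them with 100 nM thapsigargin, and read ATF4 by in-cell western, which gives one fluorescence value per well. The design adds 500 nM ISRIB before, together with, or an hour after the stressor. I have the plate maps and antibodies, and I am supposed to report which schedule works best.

My first concern is that every schedule could look like a failure. These neurons can hold on to almost all their ATF4 even when ISRIB has restarted part of their protein synthesis. Worse, glial ATF4 does respond, so small differences between wells might rank the schedules by their effect on glia.

I therefore need a translation measurement with single-cell resolution, which means booking the microscope. Five hours after adding thapsigargin, I will pulse a duplicate plate with 50 µM homopropargylglycine in methionine-free medium for 30 minutes, run the click reaction, and measure individual neurons. A few wells will get cycloheximide to show how much signal is unrelated to synthesis.

Each schedule needs its own vehicle, thapsigargin-only, and thapsigargin-plus-ISRIB wells, along with stressed wells given 2 µM GSK2606414. Blocking PERK should remove most of the ATF4, telling me that the assay can register a fall. I cannot demand the same of ISRIB. To test our aliquot, I will run a HEK293 plate alongside, where it ought to prevent induction.

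I will also image ATF4 with MAP2 at about 6 and 24 hours, keeping background-corrected nuclear values for neurons apart from those for MAP2-negative cells. Spare wells can tell me whether CHOP and heme oxygenase 1 stay up as well.

For every output, my spreadsheet will take the stressed value minus the stressed-plus-drug value and divide it by the stressed value minus vehicle. I will rank schedules by that fraction for neuronal translation and report ATF4 beside it. Some recovery of labeling with little movement in ATF4 will mean that the drug acted selectively.

I should hold this expectation loosely, since its basis is narrow and other groups' findings are mixed. A pilot plate measuring both outputs at a few thapsigargin concentrations will show whether it applies to our cells.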